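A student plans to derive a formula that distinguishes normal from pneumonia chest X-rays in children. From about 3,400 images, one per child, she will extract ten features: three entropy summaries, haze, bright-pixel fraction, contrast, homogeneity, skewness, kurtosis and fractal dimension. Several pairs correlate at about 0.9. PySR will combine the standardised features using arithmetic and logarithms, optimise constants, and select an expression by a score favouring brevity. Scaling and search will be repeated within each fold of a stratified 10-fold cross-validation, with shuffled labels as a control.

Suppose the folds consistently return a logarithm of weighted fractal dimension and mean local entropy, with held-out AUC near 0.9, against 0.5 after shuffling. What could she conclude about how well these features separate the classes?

The held-out AUC is informative provided that the test images had no influence on the formula. With one image per child, and with scaling and search repeated inside each fold, the main routes for leakage are closed. Roughly 340 test images per fold also make chance a very poor explanation for an AUC near 0.9, and the shuffled result supports the integrity of the procedure.

The preference for brevity could leave some accuracy unused. However, several features are strongly correlated and so carry overlapping information, making a large gain from extra terms unlikely. More importantly, a better long formula would only show that the features separate the classes even more strongly. It could not undo the performance of the short one. Comparing held-out scores for longer expressions from the same searches would measure that cost. The correlations also mean that the chosen pair need not be the only pair that works.

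The two classes might differ in more than disease, for example in age, inspiration, positioning or image processing, all of which can affect texture. Such differences would not cancel in cross-validation, since they occur in both training and test folds, and shuffling would erase them along with the disease signal. To explain the whole result, though, they would need to track diagnosis very closely. Nothing stated suggests this, and pneumonic opacities provide a direct reason for texture to change. This limits claims about cause and transfer to other hospitals, while leaving the measured separation intact.

She could conclude that fractal dimension and mean local entropy, combined in a short and consistently recovered formula, separate the classes well in this population. A randomly chosen pneumonia image will be ranked as more abnormal than a randomly chosen normal image about 90% of the time. Clinical use elsewhere would require testing a fixed formula and threshold on external images.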